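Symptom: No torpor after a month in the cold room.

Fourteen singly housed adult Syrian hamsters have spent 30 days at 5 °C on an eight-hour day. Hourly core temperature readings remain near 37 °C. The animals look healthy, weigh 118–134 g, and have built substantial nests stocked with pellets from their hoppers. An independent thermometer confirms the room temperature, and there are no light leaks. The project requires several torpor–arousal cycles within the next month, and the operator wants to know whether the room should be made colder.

Likely cause: The animals have ample food. Under these conditions a three-month delay is normal, because this species hibernates facultatively and responds strongly to scarcity.

Remedy: Leave the thermostat alone. These hamsters already meet both prerequisites for rationing, namely three weeks of cold and a weight of 115–135 g. Confirm that your approval expressly permits restriction in the cold, where failed arousals can be lethal. Empty the hoppers and pick out stored pellets, which would otherwise defeat the ration, but keep nests intact. Supply 10 g on the first day, 5 g on the second and 3 g daily thereafter, with unlimited water. Allow about ten days for onset.

Verification: Count a cycle only when deep torpor ends in unaided rewarming. Inspect each torpid animal's breathing for five minutes a day, and seek urgent veterinary care if none is visible. Rewarm and refeed at previously agreed weight-loss or bout-length limits.

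Limits: The timing reflects one laboratory's work, and the ration could mean chow or the richer sunflower kernels. Try one on a few animals first, following weight and arousals. Do not use this remedy if underfeeding would distort your measurements.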